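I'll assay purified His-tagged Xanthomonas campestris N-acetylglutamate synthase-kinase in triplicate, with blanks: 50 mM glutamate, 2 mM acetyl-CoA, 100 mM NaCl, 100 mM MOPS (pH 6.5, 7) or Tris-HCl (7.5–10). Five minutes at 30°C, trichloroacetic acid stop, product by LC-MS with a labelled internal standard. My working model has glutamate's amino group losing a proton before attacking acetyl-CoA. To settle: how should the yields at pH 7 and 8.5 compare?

Your model depends on how much glutamate has a neutral amino group. With a pKa near 9.6, that is roughly 0.25% at pH 7 and 7% at pH 8.5, about a thirtyfold difference, although the enzyme may shift that pKa or remove the proton itself.

The comparison also changes buffer. However, MOPS would have to stimulate the enzyme severalfold relative to Tris to overturn the trend. It is generally innocuous, and the synthase reaction needs no metal for a buffer to sequester. Running both buffers at pH 7.5 would reveal any offset.

An endpoint assay also relies on substrate and product being stable. Acetyl-CoA can hydrolyse or acetylate amines, including Tris, in alkali, but losses should be small over five minutes at pH 8.5, and your blanks cover nonenzymatic product. Although this enzyme also has a kinase that consumes N-acetylglutamate, it cannot do so without ATP.

Expect clearly more N-acetylglutamate at pH 8.5 than at pH 7, as a rough estimate severalfold. The ratio needn't reach thirty, and will shrink if another step becomes limiting or much of the acetyl-CoA is consumed. That result would fit your model, though it wouldn't distinguish deprotonation of glutamate from that of an enzyme group.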